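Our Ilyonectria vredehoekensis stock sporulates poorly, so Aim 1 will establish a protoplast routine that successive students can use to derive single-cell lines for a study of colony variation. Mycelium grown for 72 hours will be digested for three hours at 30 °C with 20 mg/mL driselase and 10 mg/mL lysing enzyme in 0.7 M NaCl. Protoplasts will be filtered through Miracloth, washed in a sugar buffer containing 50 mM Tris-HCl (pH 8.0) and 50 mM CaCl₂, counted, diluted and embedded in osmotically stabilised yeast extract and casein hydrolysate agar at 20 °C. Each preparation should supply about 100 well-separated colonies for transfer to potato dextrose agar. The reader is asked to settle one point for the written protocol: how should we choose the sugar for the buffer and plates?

Let's start with what the sugar has to do. With too little, the protoplasts burst, and with too much, they shrink and regenerate slowly. Our 0.7 M NaCl digest is roughly 1.3 osmol/kg. About 0.8 M sucrose plus the buffer salts comes close to that, and the plates would be only modestly lower, so we should avoid a serious shock at either transfer.

Does the identity of the sugar call for a comparison? Sucrose feeds the fungus as well as supporting it, which helps regeneration but could make colonies spread or weaken the osmotic protection. At this concentration, though, a few young colonies will consume very little before rebuilding their walls, and at 20 °C we can pick them before they merge. Sorbitol would probably also work, while mannitol is awkwardly near its solubility limit. Dense sucrose can slow pelleting, but we can afford to lose some cells.

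Fungi do differ in which stabiliser gives the best regeneration, and that would matter if we needed rare transformants. We need only 100 colonies. If we assume a modest yield of 100,000 protoplasts, even 0.1% regeneration would supply them, and typical rates are higher. Could the sugar distort the colony variation? We will be comparing lines after transfer to potato dextrose agar, so immediate nutritional effects should fade. Selection during regeneration is possible with any sugar, and a higher count would not prove it absent. A greater risk to single-cell origin is hyphal fragments passing through Miracloth, which changing the sugar would not fix.

So we can choose by convention and write 0.8 M sucrose into both buffer and plates, without a screen. I am fairly confident it will suffice, although it may not be this species' optimum. On the first preparation, we should plate a tenfold dilution series to find the right density, alongside a water-lysed aliquot to reveal any colonies arising from fragments.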